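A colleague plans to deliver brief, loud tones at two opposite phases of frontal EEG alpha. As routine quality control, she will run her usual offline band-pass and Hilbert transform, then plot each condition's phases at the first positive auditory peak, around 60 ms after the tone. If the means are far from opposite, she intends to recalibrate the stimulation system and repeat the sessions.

Move the quality check to tone onset, and add a causal phase estimate. The usual zero-phase analysis shows correctly targeted conditions as nearly in phase at 60 ms, probably because the filter spreads later evoked activity backward. A causal analysis of the same trials leaves them nearly opposite, and both are on target at onset. As written, the plan would have her recalibrating a working system.

For the causal estimate, she should Fourier transform a raw segment that stops at the time being scored, remove the negative frequencies, and double the positive ones. She should then multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times the participant's alpha frequency, invert, and read the final angle.

Both methods should be applied at onset and at 60 ms, with the separation between condition means reported for each. The later values belong in the paper as method-dependent estimates, with neither presented as alpha's confirmed phase. Wherever both onset checks pass, she should keep the session and skip the recalibration.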